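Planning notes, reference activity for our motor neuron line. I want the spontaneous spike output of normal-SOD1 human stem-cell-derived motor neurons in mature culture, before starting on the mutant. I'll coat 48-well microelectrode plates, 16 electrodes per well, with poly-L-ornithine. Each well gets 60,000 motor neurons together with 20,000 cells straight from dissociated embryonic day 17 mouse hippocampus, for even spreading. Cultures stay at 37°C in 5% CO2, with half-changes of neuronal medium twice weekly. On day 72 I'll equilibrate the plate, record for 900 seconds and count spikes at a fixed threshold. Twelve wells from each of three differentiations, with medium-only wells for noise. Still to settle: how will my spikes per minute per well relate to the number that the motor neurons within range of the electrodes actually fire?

The obvious reading is that spikes per minute approximate the firing of nearby motor neurons, with some undercounting of small or overlapping spikes. Motor neurons make up three quarters of the cells plated, and the medium-only wells show how often noise crosses the threshold.

The other quarter could undo this. Freshly dissociated E17 hippocampus consists largely of neurons, and nothing in my protocol removes them. They become spontaneously active within roughly two weeks and can sustain bursting networks, so with glial support I should expect many to be firing on day 72. Their spikes will cross the same threshold, and even a minority of bursting cells could dominate the count. They may also synapse onto the motor neurons and change their firing.

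Medium-only wells won't reveal any of this, and spike sorting won't reliably identify species. Subtracting hippocampus-only wells won't work either, because the two populations interact. The same mouse cells would be present with the mutant, but their activity could mask a real difference.

I'll replace the fresh suspension with astrocytes that have been expanded and passaged to remove neurons, confirm this by MAP2 staining, and record astrocyte-only wells to check that they are silent.

As planned, the obvious reading fails. My count would combine human and mouse spikes and probably overstate motor neuron firing by an unknown, possibly large amount, so it cannot serve as the reference.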